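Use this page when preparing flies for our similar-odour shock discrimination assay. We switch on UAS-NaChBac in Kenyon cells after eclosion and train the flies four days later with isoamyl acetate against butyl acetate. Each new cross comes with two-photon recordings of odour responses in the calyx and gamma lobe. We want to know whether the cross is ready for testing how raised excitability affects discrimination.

Calyx and lobe signals arise when depolarisation lets calcium in, which does not require spikes. After four days of NaChBac, these signals can be normal in cells that hardly fire, probably because slow depolarisations open calcium channels and local compensation boosts influx. Approval therefore depends on spike counts.

1. **Match the behavioural schedule.** Make in vivo somatic whole-cell recordings on day four, since physiology changes with induction time. Collect about ten cells per group, including identically induced controls without NaChBac.
2. **Inject known currents.** From about −60 mV, deliver one-second steps from −40 to +100 pA in 10 pA increments. Adjust until controls fire dependably, or suppression will be invisible.
3. **Count true spikes.** Inspect traces by eye because somatic spikes are small. Accept only fast, narrow events, and log plateaus exceeding 100 ms separately.
4. **Compare the groups.** Examine rate against current, peak rate and input resistance. Extra spikes at equal current show excitation, while fewer show suppression, whatever the lobes do. Unchanged resistance argues against leak.
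5. **Verify the channel works.** In voltage clamp, step from −100 mV to voltages up to +30 mV. Apply a 50 ms moving median, subtract the current in the last 100 ms, and take the inward peak in the first 100 ms. Expect a few hundred picoamperes, against almost none in controls. Analyse with and without recordings below 0.8 GΩ, which can mask this current.
6. **Image cell bodies as support or as a fallback.** Average odour-evoked ΔF/F over all somata without thresholding, because silent cells are part of the answer.
7. **Reject suppressed crosses.** They cannot reveal effects of hyperexcitability, and two-day induction also suppresses firing. Validate any replacement in the same way.

Adult-only spike suppression is established only with auxin, supplied at 10 mM in food. If you use heat induction, check firing yourself and pilot locomotion, since warmed flies may walk too little.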